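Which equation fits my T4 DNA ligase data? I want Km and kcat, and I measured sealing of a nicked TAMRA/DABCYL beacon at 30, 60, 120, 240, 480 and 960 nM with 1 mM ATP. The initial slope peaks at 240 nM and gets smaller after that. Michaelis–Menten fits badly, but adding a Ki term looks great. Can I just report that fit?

Hold off, because concentrated beacon can brighten late and imitate inhibition. Look for lags in your 480 and 960 nM traces, as the onset, perhaps 300 nM, is not well established. Collect about eight concentrations between 10 and 225 nM and fit plain Michaelis–Menten to those without lags, even if you only reach twice Km. Then ligate labelled, quencher-free DNA across your original range, stop early and run a urea gel. Unless the product amount (fraction sealed × concentration) also drops, your Ki comes from the readout.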